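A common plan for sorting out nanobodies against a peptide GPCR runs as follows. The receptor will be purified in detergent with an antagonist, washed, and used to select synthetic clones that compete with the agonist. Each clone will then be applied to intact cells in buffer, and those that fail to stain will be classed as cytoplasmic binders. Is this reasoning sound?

The receptor meets an antagonist during purification, yet the cells receive none. With human angiotensin II type 1 receptor, similarly selected nanobodies can require a particular antagonist to bind extracellularly. Other receptors may share that risk, so the reasoning is unsound. Stain with no ligand, the exact purification antagonist, two other antagonists and the agonist, keeping ligand in the washes and including ligand-matched, receptor-negative controls. The additional antagonists matter because the required drug may be one the clone never met. Retain every clone that stains specifically anywhere, and leave the others unassigned.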